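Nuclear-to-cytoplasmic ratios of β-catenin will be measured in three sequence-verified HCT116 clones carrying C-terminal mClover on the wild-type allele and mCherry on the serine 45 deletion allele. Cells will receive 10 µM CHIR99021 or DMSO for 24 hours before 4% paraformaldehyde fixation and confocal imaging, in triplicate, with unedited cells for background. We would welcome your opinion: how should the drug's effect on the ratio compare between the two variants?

Serine 45 phosphorylation primes β-catenin for GSK3 phosphorylation and destruction. The deletion variant already largely escapes this route, whereas CHIR99021 should newly stabilize the wild-type protein.

A wrong answer despite verified clones and clean backgrounds could arise because each allele always carries the same fluorophore. mCherry survives in lysosomes and could add cytoplasmic signal that no longer represents intact β-catenin. That would lower the mutant's ratio, but comparing each channel with its own DMSO control limits the distortion. Hiding a response as large as the wild type's would require a dominant pool of free tag, which is unlikely and would probably appear as puncta.

Segmentation is the other blind spot. Untreated wild-type β-catenin is mostly junctional, so including cell borders in the cytoplasmic mask would change its ratio. Excluding junctions and using identical masks for both channels makes this unlikely to reverse the comparison.

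CHIR99021 should therefore raise the nuclear-to-cytoplasmic ratio more for wild-type mClover β-catenin. The mutant mCherry variant should start higher and change little, although a small rise from residual GSK3 regulation is possible. The two distributions should converge after treatment.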